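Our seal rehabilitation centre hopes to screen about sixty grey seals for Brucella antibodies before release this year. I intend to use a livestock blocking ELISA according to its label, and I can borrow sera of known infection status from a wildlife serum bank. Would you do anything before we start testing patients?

I would check the dilution. One livestock kit, INgezim Brucella Compac 2.0, gives false positives in dolphins at 1:5 and 1:10 that clear at 1:20, and seals could have a similar problem.

Borrow several culture-positive seal sera and about forty from previously seronegative seals without wild contact or compatible illness. Run duplicates at the label dilution and 1:20. If the label setting sorts them correctly, keep it. If neither works, compare 1:5, 1:10, 1:20 and 1:40 for the best detection without false positives. If 1:20 removes only the false reactions, screen your patients at 1:20.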